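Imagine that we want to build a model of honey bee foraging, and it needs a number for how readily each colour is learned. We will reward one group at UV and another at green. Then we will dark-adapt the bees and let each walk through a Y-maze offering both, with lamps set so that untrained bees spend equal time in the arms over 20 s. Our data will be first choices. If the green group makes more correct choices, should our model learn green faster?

Ask where each group started. At those settings, untrained honey bees choose green first by roughly two to one. UV overtakes later, which is how the times end up equal. So with no learning whatever, green looks like a success and UV like a failure. Subtract fifty percent from each, and you will write an existing preference into your model as a learning rate.

Instead, fix your trial length and calibrate on first choices, across several intensity ratios. Take the most even ratio to fresh bees, and look separately at where they go first and where they are each second.

Now for the step that matters most. Give each trained group its own controls, which see the same lights for the same time without the reward pairing. Seeing a colour is itself enough to change how long bees spend in it. For each colour, subtract the control fraction choosing it from the trained fraction.

Use the controls to set your model's baseline preferences, and give green a faster learning rate only if the gains from those baselines require it.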